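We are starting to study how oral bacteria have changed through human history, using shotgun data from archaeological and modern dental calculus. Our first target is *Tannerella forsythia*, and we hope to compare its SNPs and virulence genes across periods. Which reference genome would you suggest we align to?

Choose the reference only after identifying your species by de novo assembly and average nucleotide identity. Old calculus often carries *Candidatus* Tannerella abscondita, whose reads align to *T. forsythia* although it lacks prtH and forsylisin. Aligning straight away can make two species look like one that gained virulence.

Build and bin a separate assembly for every sample, add genomes from the entire genus, and cluster at 95% identity. Verify the clusters on a marker gene tree. Then pick a reference for each, and interpret SNPs and missing genes only within species.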